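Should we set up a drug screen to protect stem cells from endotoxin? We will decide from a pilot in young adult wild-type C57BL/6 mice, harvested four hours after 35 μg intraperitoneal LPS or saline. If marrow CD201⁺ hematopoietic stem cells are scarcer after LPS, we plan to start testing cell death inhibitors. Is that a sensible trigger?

No, because it can fire without any stem cells dying. Under those conditions CD201 drops markedly, yet the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ population stays the same size. The same cells probably just display less CD201, although replacement by progenitors hasn't been excluded. Using CD201 instead of Sca-1 could trip your trigger too.

Count that population in both arms without requiring CD201, and list CD201 brightness, percent positive and number positive alongside. Before committing to a screen against stem cell loss, use transplantation to find out whether functional cells are actually lost.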